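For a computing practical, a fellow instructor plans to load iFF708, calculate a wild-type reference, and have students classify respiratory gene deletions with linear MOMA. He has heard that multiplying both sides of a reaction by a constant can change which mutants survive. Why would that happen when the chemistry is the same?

Have the students write out one reaction's contribution to the objective before and after rescaling. Linear MOMA minimizes Σᵢ|vᵢ − wᵢ|, where v is mutant flux and w is reference flux. Multiplying a reaction's coefficients by ten divides both fluxes by ten, so the same chemical adjustment costs one tenth as much. The solver can then prefer another route, and in iFF708 this can change whether a mutant is predicted to grow.

Next, have them multiply flux by the product's coefficient. The tens cancel. Adding these terms over everything that produces a metabolite gives its turnover, provided reversible reactions are split into nonnegative directions. Minimizing summed absolute turnover changes across intracellular metabolites therefore gives an optimum unaffected by scaling, though that alone doesn't make it biologically right.

The planned single run hides all this. Add an exercise that scales a few competing reactions by unequal factors and divides their bounds and reference fluxes to match. Not every choice will alter the answer, so assign several deletions and have students compare optimal growth ranges under both objectives.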